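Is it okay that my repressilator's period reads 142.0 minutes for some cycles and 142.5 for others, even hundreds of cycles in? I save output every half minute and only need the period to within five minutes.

Yes, that's fine. Saving every half minute puts each peak time on a half-minute grid, so a true period between 142.0 and 142.5 minutes will read as one or the other, however long you run. The difference is a tenth of your tolerance, so report about 142 minutes and keep your settings.

If you ever want a finer figure, skip the initial transient and divide the time spanned by 100 cycles by 100, using the output you already have.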